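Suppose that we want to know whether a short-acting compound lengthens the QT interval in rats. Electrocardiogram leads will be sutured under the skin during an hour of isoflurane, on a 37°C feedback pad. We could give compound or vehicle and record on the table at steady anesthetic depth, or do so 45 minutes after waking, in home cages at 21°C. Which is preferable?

Loose electrodes are the familiar concern in moving animals, but these leads are secured beneath the skin.

The options differ in whether a background variable is still being controlled. Just after external control is withdrawn, a subject whose own regulation has been suppressed may be less stable than it was before.

The waking rat has lost its pad and probably has not regained full thermoregulation. Cooling slows the heart and lengthens QT, so the intervals would be too long and still shifting. That could obscure a drug effect or be mistaken for one.

Recording on the table is therefore preferable, with the result reported as applying under isoflurane. A rat maintained at 37°C during surgery can be near 34.5°C after about 45 minutes in a 21°C cage, even on vehicle, and rapid anesthetic clearance is no safeguard. Keep the pad running during both baseline and treatment recordings. Afterwards, place cages half over 37°C mats for about six hours, and defer any conscious recordings until logged core temperature is stable without warming.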